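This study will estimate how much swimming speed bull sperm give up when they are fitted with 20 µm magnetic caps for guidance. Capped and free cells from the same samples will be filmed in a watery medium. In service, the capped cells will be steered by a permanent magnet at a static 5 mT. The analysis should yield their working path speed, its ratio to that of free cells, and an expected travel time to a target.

All primary measurements will be made with the 5 mT field applied, and free cells will be filmed under the same conditions. Capped cells swim about 1.6 times as fast along their paths in this field. Omitting it would understate their working speed by roughly 40% and exaggerate the cost of capping, although they remain slower than free cells even with it. Whether the gain reflects an altered beat shape or something else, the speed needed is the one in the field.

Each recording will last three seconds at 500 frames per second. Positions will be smoothed over about 0.1 seconds, and path speed calculated as path length divided by time. Beat frequency will come from flagellar curvature. Distance per beat, which is speed divided by frequency, will be reported separately, since frequency alone would miss the gain.

As the response could vary between bulls, about ten capped cells per donor will also be followed with the field off, on and off again.

The reported speed ratio will use field-on path speeds, and travel time will use field-on progress toward the target.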